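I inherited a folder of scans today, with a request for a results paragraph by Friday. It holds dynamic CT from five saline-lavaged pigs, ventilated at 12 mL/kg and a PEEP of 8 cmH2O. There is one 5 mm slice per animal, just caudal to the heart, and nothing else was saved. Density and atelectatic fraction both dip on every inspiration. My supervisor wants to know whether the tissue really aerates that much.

I need to know what moves into the slice. My first thought is that airier cranial lung slides in and inflates the dip. But travel is mostly a few millimetres, so only the immediate neighbourhood counts. There, pig lung gets denser towards the hila, at something like 3 HU/mm. The arriving tissue should make my dip shallower, perhaps by 5–15 HU.

With one slice I cannot measure gradient or travel, so I will leave the numbers alone. I will write, "Density and atelectasis fell during inspiration in a fixed plane, and these falls probably underestimate the changes in the original tissue."

I should add that other groups' results are mixed, and check our next pig. I will request three simultaneous neighbouring slices during ventilation, remove big vessels and bronchi, and fit the inspiratory slope g, positive cranially. Registering expiratory to inspiratory volumes will give me caudal travel d. My estimate will then be the inspiration-minus-expiration change minus g × d. Since that formula is unvalidated, I will compare it with tissue tracked through those volumes.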